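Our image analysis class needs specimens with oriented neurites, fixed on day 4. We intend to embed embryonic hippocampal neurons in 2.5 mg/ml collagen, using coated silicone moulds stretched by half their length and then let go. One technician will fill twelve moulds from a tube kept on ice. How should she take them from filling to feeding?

With a batch, each sample may be at a different stage of hardening when it is deformed. That matters because a runny material yields around fragile contents, while a stiffened one probably transfers the force into them.

If she fills everything and lets go at leisure, the oldest gels may already have set. At your strain, release after setting leaves few neurons by day 3, however healthy they seem on casting day, and the class would have almost nothing to trace.

Give each mould its own timer. She should release it as the first short fibrils form, about five minutes after filling at room temperature, which preserves the neurons at that same strain and orients the collagen. Each then gets 30 minutes at 37 °C before medium. Rehearse the timing with labelled collagen, and stain a spare beside an unstretched control on day 3.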